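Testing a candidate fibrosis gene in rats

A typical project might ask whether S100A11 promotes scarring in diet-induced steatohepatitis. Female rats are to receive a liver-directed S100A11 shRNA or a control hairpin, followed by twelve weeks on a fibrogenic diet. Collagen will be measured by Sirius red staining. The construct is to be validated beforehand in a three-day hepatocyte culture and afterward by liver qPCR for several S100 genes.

Specificity has to be established on protein from the treated organ. In male mice with Pten-deficient livers, S100A11 shRNA removes part of the S100A10 protein within a month. The transcript remains normal, and three days of silencing in culture leaves the protein untouched, so both planned checks are blind to this change. Female rats may undergo the same loss.

Lowering S100A10 is itself enough to reduce diet-induced fibrosis, and it increases tumor number in fatty liver. A secondary loss could therefore exaggerate the role of S100A11 in scarring.

Collect seven or eight livers per group at one month and at twelve weeks. Separate 10 µg of protein on a 15% gel, probe with antibodies that tell the two rat proteins apart, and measure the mRNAs alongside.

Normal S100A10 permits the ordinary comparison with controls. Reduced S100A10 calls first for another equally strong hairpin and, if it stays low, for a restoration group and an S100A10-only knockdown. The latter shows its effects in these rats, which matters because findings on steatosis conflict between laboratories. Run the inexpensive blot first, and commit to further groups only after confirming a loss.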